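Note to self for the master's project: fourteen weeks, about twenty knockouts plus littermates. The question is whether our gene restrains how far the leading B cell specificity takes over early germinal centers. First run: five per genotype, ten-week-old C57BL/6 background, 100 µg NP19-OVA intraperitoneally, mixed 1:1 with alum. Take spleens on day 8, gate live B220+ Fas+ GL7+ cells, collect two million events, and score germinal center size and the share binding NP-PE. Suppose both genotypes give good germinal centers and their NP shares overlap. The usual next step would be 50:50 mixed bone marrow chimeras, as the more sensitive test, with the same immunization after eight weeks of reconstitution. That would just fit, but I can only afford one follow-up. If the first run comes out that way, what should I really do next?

Chimeras would need eight weeks plus eight days, bringing the project to about eleven weeks with the first run and its analysis. They would reduce variation between mice and expose a cell-intrinsic competitive difference. That is worthwhile if noise concealed the phenotype, but less so if the immunization left little room for one.

Counting error is an unlikely explanation. Assuming germinal center cells make up 1% of two million events, 20,000 cells fix the NP share to within one percentage point. Failed priming is excluded by the good germinal centers. A later harvest would allow more selection, but would move away from the early response in question.

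The antigen is harder to dismiss. With nineteen haptens per carrier and a 100 µg dose, NP-specific cells receive abundant, highly multivalent antigen, favoring them over cells recognizing ovalbumin. Losing a restraint should raise their share, so the room above wild type matters. For illustration, doubling the odds of NP cells over their competitors moves a share of 50% to 67%, but moves 85% only to 92%. With an assumed standard deviation of ten points, five mice per group could often reveal the first change and would usually miss the second. These figures also omit weak binders that NP-PE fails to stain, so a measured share well below 100% could already be near the ceiling.

Saturation is therefore a risk that overlapping shares would not exclude, and chimeras given NP19-OVA would inherit it. They could also dilute any effect acting through secreted antibody or other shared signals. Lowering hapten density reduces the advantage given to NP, takes about two weeks, and can use the roughly fifteen remaining knockouts. Tripling the group size also cuts the standard error by about 42%, supplying some of the sensitivity sought from chimeras.

The follow-up should be the same day 8 experiment in intact knockouts and littermates, using a sparsely conjugated antigen such as NP5-OVA at the same protein dose in alum. A labeled ovalbumin probe should be included to check that NP still leads the carrier response. Confidence is moderately high that this is the better test, although the gene may still prove to have no effect.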